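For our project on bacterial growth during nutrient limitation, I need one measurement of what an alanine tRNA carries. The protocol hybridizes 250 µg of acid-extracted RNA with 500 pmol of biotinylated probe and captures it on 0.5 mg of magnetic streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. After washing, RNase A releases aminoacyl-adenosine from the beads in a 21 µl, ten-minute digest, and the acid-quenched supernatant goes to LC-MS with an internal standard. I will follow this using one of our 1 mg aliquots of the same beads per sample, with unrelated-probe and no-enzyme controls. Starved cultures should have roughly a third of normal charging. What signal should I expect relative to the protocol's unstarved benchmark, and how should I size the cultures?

Your result will be a ratio of alanyl-adenosine to internal standard. To contribute, a tRNA must stay charged, be captured and be cut, and its product must leave the beads in the supernatant. A third of the charging gives a third of the signal only if the other steps match the benchmark.

The step you have changed is bead mass. Could doubling it double capture? The specified 0.5 mg binds 625 pmol, already enough for 500 pmol of probe, so raising capacity to 1,250 pmol should capture little more. From typical bacterial abundances, I would expect only tens of picomoles of target anyway. That rules out expecting two thirds.

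Could the extra beads lower the signal? The digest remains just 21 µl for ten minutes, now with twice the surface and roughly twice the retained wash. A milligram of beads occupies only a few microlitres at most, so dilution should be modest. Mixing may be poorer, though, and RNase A, which I know to be a basic protein, could adsorb to the added surface, as could the product. I cannot size that loss, but it would look just like lower charging. Both negative controls would remain blank, and a standard added to the supernatant would miss it. Since the extra beads buy nothing, split each aliquot and use 0.5 mg per capture.

Hydrolysis of the aminoacyl bond should match the benchmark under the same handling. Starvation may alter this tRNA's share of total RNA, which makes the prediction approximate. Tripling RNA input to compensate would change the capture conditions, so culture size should follow RNA yield alone.

The sample and two controls need 750 µg, making 1 mg a sensible target. Assuming a conservative 5 µg per millilitre at an optical density of one, which is my planning figure for an organism like E. coli, grow about 400 ml per starved replicate if harvesting at 0.5. With 250 µg of RNA and half an aliquot per capture, I am fairly confident of roughly one third of the benchmark signal.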